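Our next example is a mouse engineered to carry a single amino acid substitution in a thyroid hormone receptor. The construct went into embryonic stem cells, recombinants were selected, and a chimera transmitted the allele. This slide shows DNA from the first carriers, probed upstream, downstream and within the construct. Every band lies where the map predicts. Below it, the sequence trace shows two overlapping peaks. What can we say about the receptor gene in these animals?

Most people would declare a successful replacement, but that assumes the normal band comes entirely from the untargeted chromosome. Recombination can leave mutant and normal copies in tandem. When the repeated stretch extends beyond your diagnostic cuts, every band still lands in the right place, and both peaks still appear. We don't know how common that is, so you check your own line.

Take the other chromosome away by intercrossing carriers. A clean homozygote has no normal band, and finding one settles the matter.

Now suppose no such pup turns up. Is the mutation lethal? Perhaps, but homozygotes with a duplication keep the normal band, and you would have scored them as heterozygotes. So count copies by quantitative PCR. Take the locus-to-reference ratio, divide by the same ratio in wild type, and multiply by two. Clean animals give two whatever their genotype. Duplication carriers give three, and their homozygotes give four. You may claim replacement once the normal sequence vanishes or a carrier's count comes out at two.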